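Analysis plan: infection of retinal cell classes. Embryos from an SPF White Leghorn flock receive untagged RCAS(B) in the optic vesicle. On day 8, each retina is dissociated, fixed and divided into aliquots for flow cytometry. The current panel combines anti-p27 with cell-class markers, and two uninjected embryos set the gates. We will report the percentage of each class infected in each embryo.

A quick p27 gate could count uninfected cells as infected. Endogenous subgroup E proviruses commonly produce patches of Gag in SPF embryos, and expression differs between flockmates, so two negative embryos cannot establish another's background.

We will therefore define infection with subgroup B-specific envelope antiserum. Its performance in cytometry must be established first: known infected cells should stain, while uninjected Gag-positive cells and secondary-only controls should not. Percentages will come from the envelope gate. If validation fails, we will score sections by in situ hybridization against subgroup B-specific gp85 regions.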